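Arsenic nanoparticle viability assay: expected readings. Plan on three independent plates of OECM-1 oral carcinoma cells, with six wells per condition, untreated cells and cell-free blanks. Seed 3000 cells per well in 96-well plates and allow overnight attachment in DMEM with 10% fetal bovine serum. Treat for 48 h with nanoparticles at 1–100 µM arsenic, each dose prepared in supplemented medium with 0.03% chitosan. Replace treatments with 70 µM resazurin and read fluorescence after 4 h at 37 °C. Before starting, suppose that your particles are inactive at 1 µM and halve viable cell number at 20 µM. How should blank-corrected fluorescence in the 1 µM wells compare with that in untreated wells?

Suppose the 1 µM wells read well below untreated wells, although untreated cells grew normally and blanks were low. With the particles inactive at that dose, the trail would lead to chitosan, which is present at 0.03%, or 300 µg/mL, in every treatment. Neither control tests its effect on cells. A polycation can damage membranes or loosen cells that are then lost at the medium change, mimicking arsenic toxicity.

To matter, it would have to remove more signal than ordinary well variation, roughly 10–15%. Chitosan's membrane activity depends on protonated amines, whose pKa is about 6.5. In DMEM near pH 7.4, most are uncharged, the polymer tends to aggregate, and proteins in 10% serum mask much of the remaining charge. The medium should also buffer the small amount of acid from a typical chitosan stock. A slight effect is possible, but substantial killing or detachment is unlikely.

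Cell-free blanks without particles would also miss direct interference with the dye. However, treatments are removed before resazurin is added, and residue from a 1 µM dose should be far too little to reduce or quench an appreciable share of 70 µM dye.

Blank-corrected fluorescence at 1 µM should therefore be about the same as in untreated wells, roughly 90–110%, compared with around half at 20 µM. Adding wells with 0.03% chitosan alone would confirm that the decline at higher doses belongs to the particles.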